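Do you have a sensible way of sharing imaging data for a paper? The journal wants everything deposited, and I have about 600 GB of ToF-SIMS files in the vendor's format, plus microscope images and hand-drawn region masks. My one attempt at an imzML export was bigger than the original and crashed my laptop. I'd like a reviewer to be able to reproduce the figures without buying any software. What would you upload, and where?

I would put the data in EMBL-EBI's BioImage Archive, which is free and handles deposits this large, and a small figure reproduction package on Zenodo, whose standard limit is 50 GB per record. Email the archive first to confirm that it will take your SIMS formats and to arrange reviewer access.

Upload the untouched vendor files as the permanent record, with microscope images as OME-TIFF, masks as labelled TIFFs and the transforms that align them. Add checksums and a CSV linking each file to its sample, acquisition settings and figure.

For reviewers, export unnormalised peak area images as HDF5 or multichannel TIFF, along with the peak list, integration limits and full summed spectra. Include every peak used in your analysis. A 256 by 256 image with 500 peaks is only about 130 MB at 32 bits. Add a Python script that regenerates each figure, with package versions and a short README, and have a colleague run it on a clean machine.

Your imzML probably ballooned because it stored every mass channel at every pixel, including the zeros. If the journal insists on that format, export peak-picked data one file at a time on the facility workstation.

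Start the raw upload early from a university server using FTP or Aspera, since 600 GB takes over 13 hours even at a sustained 100 Mbit/s.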